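Can a score change while the thing it measures stays put? Ask people to sort briefly flashed, masked symbols by shape or by meaning. If the least visible symbols share an answer under one rule, that rule scores higher, probably because seeing nothing becomes a clue. It looks like better processing.

Or estimate, from calcium imaging, how strongly activity spreads through a brain. Following a fixed handful of cells in slow frames pulls the estimate down, so animals with more recorded neurons seem to have stronger propagation. The mechanisms differ, but both scores respond to something nobody meant to compare.

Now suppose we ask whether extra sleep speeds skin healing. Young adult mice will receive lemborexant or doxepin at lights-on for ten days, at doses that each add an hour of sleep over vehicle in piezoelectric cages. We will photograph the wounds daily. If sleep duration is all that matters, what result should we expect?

That hour is also a score with an uninvited input. The cage senses stillness and steady breathing, so quiet wakefulness probably intrudes as visibility and cell count did. Analogy can't tell us which drug is flattered, but limited mouse evidence points to doxepin. Healing might therefore be faster under lemborexant even if duration explains everything, and we would reject a correct hypothesis.

Equal piezo gains don't establish equal sleep. Before predicting a tie, record EEG/EMG in a subset under vehicle and both drugs, with the same doses and timing. Compare total and NREM sleep directly, and retune the doses until the confidence interval excludes any substantial fraction of the gain.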